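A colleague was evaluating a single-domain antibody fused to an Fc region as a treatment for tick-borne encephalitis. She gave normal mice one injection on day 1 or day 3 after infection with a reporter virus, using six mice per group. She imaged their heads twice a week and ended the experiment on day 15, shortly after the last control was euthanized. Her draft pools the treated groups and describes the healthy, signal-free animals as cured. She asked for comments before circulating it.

The experiment ended just 12 to 14 days after treatment, and only heads were imaged. Virus held in check by one antibody dose can persist peripherally and rebound at two to three weeks, so neither the schedule nor the scans could distinguish cure from postponement. The draft can claim only that the mice were well through day 15.

The essential change in a repeat is to follow survivors for months. With neurotropic infections, animals with intact immunity can still die more than two months after exposure. That experience comes mostly from lyssaviruses, and results are not uniform across labs, so she should test whether it holds for her system.

She should image the inoculation site and spine as well as the brain, in every mouse and for the whole period. Fresh or increasing brain signal calls for closer monitoring, as signs can follow in days. The images will also show when the nervous system is invaded, letting her place treatment days before and after it. Those groups must stay separate. Earlier treatment is usually better against this virus, but long-term survival should confirm the order.

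The fusion protein needs its own half-life measurement. She can then plot 0.5^(days since dosing/half-life), the fraction remaining, beside each signal trace. A resurgence can begin with a third to a half of the dose still present.

Two added arms would explain the outcome. Treated mice lacking adaptive immunity would reveal how long the protein holds the virus without that help, and similar relapse timing in normal mice would point to failed host control. An equally neutralizing version with an inactive Fc would reveal how much survival depends on effector functions.

Any claim of cure also requires quantitative RT-PCR. Scans may miss levels below roughly 10,000 transcripts per microgram of brain RNA, and outwardly well animals can harbor viral RNA for months.

Finally, groups of six leave even large differences uncertain, and her findings may not extend to repeated injections or added vaccination.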